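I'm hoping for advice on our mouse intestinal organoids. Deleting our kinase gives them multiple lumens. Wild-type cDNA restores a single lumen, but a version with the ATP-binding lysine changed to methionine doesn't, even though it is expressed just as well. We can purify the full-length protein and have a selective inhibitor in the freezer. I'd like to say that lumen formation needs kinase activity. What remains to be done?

So far, you can say only that this mutant fails to rescue. Lysine substitutions can impair priming, and even primed mutants can lose non-catalytic functions. PKCα D463N has over a thousandfold lower ATP affinity than wild type and altered cellular behavior, yet D463H, just as inactive, imitates or outdoes wild type. Experience elsewhere is mixed, so test this for your protein.

1. Make at least two catalytic aspartate substitutions, without assuming histidine is best. Confirm inactivity and priming.
2. Measure ATP and ADP binding by microscale thermophoresis, using 50–100 nM labeled protein, 10 mM MgCl₂, and twofold dilutions from millimolar nucleotide. Without saturation, report a lower bound on Kd.
3. Compare turnover and fractionation after stimulation, and favor the mutant that follows wild type.
4. Most importantly, score lumens with every mutant, wild type, and empty vector at matched expression.

If any mutant rescues, catalysis is dispensable here, though you should check endogenous expression levels for overshoot suggesting bypass. If even a normally regulated mutant fails, corroborate with acute inhibition, remembering that ATP-competitive compounds also change conformation.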